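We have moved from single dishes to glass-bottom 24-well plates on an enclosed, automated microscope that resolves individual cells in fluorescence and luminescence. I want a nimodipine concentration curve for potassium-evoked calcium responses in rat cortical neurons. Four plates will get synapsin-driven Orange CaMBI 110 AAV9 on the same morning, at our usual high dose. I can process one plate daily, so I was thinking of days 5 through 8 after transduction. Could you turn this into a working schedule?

Transduce the plates on separate days so that each is recorded on its own day 4. At high expression, Orange CaMBI 110 gathers into puncta, which can be widespread by day 5. Affected neurons still fluoresce, so your software will select them, but their weak luminescence does not rise with stimulation. On your schedule, sensor failure could pass for channel block.

1. Stagger plating too, so that neuronal age matches. Put vehicle and every concentration on each plate, and start a fifth plate later as a reserve.
2. Collect high-magnification fluorescence images daily from day 3 and log the punctate fraction. Day 4 is a thinly supported starting point, and your dose per cell may move it, so follow these counts.
3. Proceed when fluorescence is diffuse and a spare well produces measurable light that increases with potassium.
4. If that well is dim, examine it before postponing. Faint, even fluorescence may justify one more day. Puncta mean you need a fresh plate read sooner, or less virus.
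5. Image with 100 µM furimazine, a high-aperture 40× objective, an empty emission filter position, 2×2 binning and 2-second exposures. Add substrate well by well, collect a baseline, and inject potassium to about 30 mM final.
6. Remove punctate cells from the segmentation before viewing traces, even on day 4. Report the percentage removed at each concentration.
7. Fit each short trace's unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with initial level B₀, decay rate k and plateau P, to account for substrate use. Calculate L(t)/B(t) − 1 from background-subtracted light L, and build the curve from each well's mean peak.
8. Confirm that diffuse vehicle-treated cells brighten while wells with a calcium-insensitive luciferase barely change. The sensor's entire range may be only about threefold, so expect modest rises.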